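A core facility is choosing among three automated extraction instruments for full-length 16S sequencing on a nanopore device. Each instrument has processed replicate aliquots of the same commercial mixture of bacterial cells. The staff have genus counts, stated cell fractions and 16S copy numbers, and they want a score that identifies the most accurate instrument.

Model each genus's reads as proportional to cell fraction × copy number × W × P, where W is workflow recovery and P is a product-specific effect. Observed over expected is then proportional to W × P, so the best score may go to an instrument whose bias cancels P.

P can be large, around fivefold or more for *Bacillus* in ATCC's 20-strain cells, although the evidence is slim and needs checking on nanopore.

Therefore vary P by giving every instrument another supplier's whole-cell mock. If all distort one severely and alike but recover the other, report both and rank on the latter.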